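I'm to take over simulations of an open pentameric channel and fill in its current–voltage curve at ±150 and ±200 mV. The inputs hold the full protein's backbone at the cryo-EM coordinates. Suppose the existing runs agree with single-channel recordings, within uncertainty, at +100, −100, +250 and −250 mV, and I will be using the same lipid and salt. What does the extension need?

My first thought is ELIC5, where holding the deposited backbone gives a convincing outward conductance and an inward one about four times too small. Agreement at a single polarity can hide that error. If entry from outside were selectively weak here, I would start by relaxing the whole protein and then restraining it to frames that remained open.

But the agreement here covers both signs of voltage, on either side of my new points. I have no entry deficit to repair. Releasing the backbone would cost microseconds and might collapse a pore that already conducts properly.

So the job is routine. I'll retain the force field, restraint strength and reference structure, which keeps the new points comparable with the old. Three 150 ns replicates at each of four voltages make twelve runs, or 1.8 µs. For each, I'll divide net transferred charge by time, then plot the mean current with its spread across replicates. I'm keeping the deposited coordinates and queuing the twelve runs.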